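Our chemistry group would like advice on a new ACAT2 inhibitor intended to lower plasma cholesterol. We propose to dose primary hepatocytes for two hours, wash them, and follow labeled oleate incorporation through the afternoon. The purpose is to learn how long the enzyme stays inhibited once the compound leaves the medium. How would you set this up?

I would start with lysates in mixed micelles, where cholesterol is supplied in excess. Washing out the ACAT1 inhibitor K-604 pushes oleate incorporation well above vehicle in N9, SH-SY5Y and CHO lines, obscuring enzyme recovery. Whether that extends to your compound, ACAT2 or hepatocytes is unsettled.

Begin with treated, unwashed cells and their controls in six-well plates. Use 75 µL per well of 50 mM Tris, 1 M KCl, 1 mM EDTA and 2.5% CHAPS containing protease inhibitors. Pipette 10 µL of lysate into 100 µL of 9.3 mM taurocholate, 11.1 mM phosphatidylcholine and 1.8 mM cholesterol. Allow ten minutes at 37°C with radiolabeled oleoyl-CoA, extract with chloroform:methanol (2:1), and count the ester after TLC. The treated lysate must still be inhibited, or this assay cannot time recovery.

If it is, follow activity per milligram of protein against identically washed vehicle at each harvest. Compounds differ widely, and F12511 still inhibits ACAT1 strongly after eight hours of washing. Sample at 30, 60 and 120 minutes, and add four- and eight-hour points.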